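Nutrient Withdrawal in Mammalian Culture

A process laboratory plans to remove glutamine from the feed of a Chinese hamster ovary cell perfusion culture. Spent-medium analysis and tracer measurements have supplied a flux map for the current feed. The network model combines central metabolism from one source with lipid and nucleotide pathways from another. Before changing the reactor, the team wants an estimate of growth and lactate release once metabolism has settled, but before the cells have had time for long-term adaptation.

This problem calls for the feasible steady state nearest the present one, with nearness judged by how much of each metabolite is produced.

Judging it by reaction rates, as linear and quadratic minimization of metabolic adjustment do, is unreliable. One author may write a lipid reaction per molecule and another per hundred molecules. The chemistry agrees, yet the penalty for an identical adjustment differs a hundredfold, or ten thousandfold after squaring. Such conventions can even decide whether the model grows. They drop out of production rates, which are the basis of the following procedure, known as MiMBl.

1. Separate reversible reactions into forward and reverse columns of the stoichiometric matrix S. Convert the current map w to matching nonnegative values.
2. Assign each intracellular compound a turnover, tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Retain ATP, NADH and similar carriers, because they help constrain the answer.
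3. Close glutamine uptake, keep the remaining bounds, and require Sv = 0.
4. Find the smallest D = Σₘ(pₘ + nₘ) for which tₘ(v) − tₘ(w) = pₘ − nₘ and pₘ, nₘ ≥ 0.
5. With D locked, resolve ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| wherever wᵢ is nonzero. This matters especially for individual rates such as lactate export.
6. Record the biomass and lactate fluxes, then minimize and maximize each at the optimal D to see how firmly it is determined.

A reaction running in both directions can match a turnover target without net conversion. If this occurs, use binary variables to permit only one direction. Verify the implementation by multiplying some columns by 100 and dividing their bounds and reference values accordingly, which should leave D and growth intact. Also try alternative starting maps that explain the tracer data equally well.

The method's accuracy has little validation, and yeast results may not transfer to mammalian cells. A small glutamine-free culture provides a direct check.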